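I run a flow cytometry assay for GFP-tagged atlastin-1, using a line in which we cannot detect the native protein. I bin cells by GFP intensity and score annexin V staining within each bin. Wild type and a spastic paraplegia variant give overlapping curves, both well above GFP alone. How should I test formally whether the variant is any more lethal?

Matching cells on GFP matches only the protein you added, while each cell also carries its own related proteins. Most non-neuronal lines express atlastin-2 or atlastin-3. Their activity plus wild-type atlastin-1 might be enough to kill, concealing a separate toxicity of the variant. Overlapping curves therefore cannot clear it.

Blot for both paralogs and deplete whichever is abundant, keeping GFP-only cells healthy. A day after control or paralog siRNA, transfect GFP alone, wild type or variant. Confirm depletion at harvest. Within each bin, divide the annexin-positive fraction by that of GFP alone given the same siRNA. Test the construct-by-siRNA interaction using independent experiments as your replicates, and repeat with a second siRNA.

Look for the wild-type curve dropping to baseline while the variant curve stays high. That supports a toxic gain of function, because an inactive variant should track GFP alone. If neither drops, revisit knockdown and expression levels.

This masking is thinly documented and may not apply to atlastins, so confirm any difference in patient cells against corrected controls.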